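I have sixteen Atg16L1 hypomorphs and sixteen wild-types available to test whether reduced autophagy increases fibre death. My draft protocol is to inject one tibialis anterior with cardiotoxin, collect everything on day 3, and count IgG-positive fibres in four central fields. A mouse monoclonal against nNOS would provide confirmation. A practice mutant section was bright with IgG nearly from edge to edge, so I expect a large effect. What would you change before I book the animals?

That edge-to-edge signal may include many permeable but living fibres. Counting them as dead could exaggerate mutant necrosis by tens of percentage points.

1. Reserve half of each genotype for day 6. Keep uninjured muscles to establish each genotype's IgG threshold and normal fibre size.
2. Image entire sections for IgG, laminin and nuclei, with neighbouring sections for H&E and embryonic myosin.
3. Most importantly, divide positive fibres by appearance on coded slides. Normally sized and shaped fibres with peripheral nuclei and no infiltrate around them are leaky. Those beset by infiltrating cells, often shrunken or ragged, are necrotic.
4. Calculate 100 × class count / total fibres for each mouse, recording ambiguous and regenerating fibres apart.
5. Test survival at day 6, since it is not firmly established. Look in the matching zone for full-sized, IgG-negative, peripherally nucleated fibres. Small, centrally nucleated fibres containing embryonic myosin would instead indicate death and replacement.

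Drop nNOS as confirmation, because it moves inward in both classes. Choose non-mouse primaries, as anti-mouse secondaries also detect the IgG inside fibres.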